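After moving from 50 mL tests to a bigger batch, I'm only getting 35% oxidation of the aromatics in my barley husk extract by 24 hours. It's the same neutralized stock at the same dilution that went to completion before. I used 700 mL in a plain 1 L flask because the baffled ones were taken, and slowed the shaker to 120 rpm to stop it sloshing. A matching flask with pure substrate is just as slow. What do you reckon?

It's almost certainly short of oxygen. With 700 mL in a plain 1 L flask at 120 rpm, you have very little surface for the volume and hardly any mixing, and the oxidation needs a steady oxygen supply. The pure substrate flask being equally slow argues strongly against a problem with the extract.

I'd split the batch now into plain flasks at 10 to 20% fill, so 100 to 200 mL per 1 L flask, and shake at 200 to 250 rpm with breathable closures. Sloshing is much less of a problem at that depth. If you need it all in one vessel, use a stirred reactor or a vented bottle with a sparger and vigorous stirring, starting around 0.5 to 1 volume of filtered air per liquid volume per minute. Keep dissolved oxygen above roughly 30% if you can measure it, and have antifoam handy. Flasks are the better choice if your aromatics are volatile, since sparging can strip them.

To confirm it, move 50 mL of the slow batch into your original flask setup and compare its rate over two to four hours with the rate you've been getting. If it takes off, you have your answer and the batch will probably finish. Check the pH as you do this, because if you're using whole cells, oxygen starvation can make them produce acid.

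If that sample stays slow at the right pH, add fresh cells or enzyme. Recovery then means the catalyst either suffered overnight or was underdosed, so check that the loading per mL matched the small tests. If you also grew the cells in an overfilled flask, they may have been less active from the start, and I'd regrow them with better aeration.

Before harvesting, look for partly oxidized intermediates such as aldehydes, which can linger after the starting material has gone. For future batches, keep the fill fraction close to that of the small tests and add more flasks.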